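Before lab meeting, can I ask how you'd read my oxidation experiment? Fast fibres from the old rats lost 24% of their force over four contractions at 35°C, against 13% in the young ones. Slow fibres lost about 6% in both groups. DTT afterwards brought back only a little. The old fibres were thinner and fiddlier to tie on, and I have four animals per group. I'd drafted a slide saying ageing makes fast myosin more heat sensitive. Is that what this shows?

Not yet. It shows greater rundown in old fast fibres, and my first suspect is mounting damage, since they were harder to tie. General fragility or a myosin change could also explain it. Poor DTT rescue argues against reversible thiol oxidation as the main cause, but leaves irreversible oxidation open.

Before the meeting, plot loss against diameter, check any images for damaged ends, and show animal means, since your n is four. I'd title the slide "Fast fibres from old rats lost more force during repeated contractions at 35°C."

Next, compare diameter-matched fibres held relaxed at 35°C for the same duration, testing force at 15°C before and after, alongside controls kept cool. Extra loss in heated old fibres would support heat sensitivity, though blaming myosin needs something like motility on extracted protein. Clipping onto glutaraldehyde-fixed ends and activating first at 15°C helps human fast fibres withstand warm isometric contractions. Rats may differ, but check whether this shrinks your age gap.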